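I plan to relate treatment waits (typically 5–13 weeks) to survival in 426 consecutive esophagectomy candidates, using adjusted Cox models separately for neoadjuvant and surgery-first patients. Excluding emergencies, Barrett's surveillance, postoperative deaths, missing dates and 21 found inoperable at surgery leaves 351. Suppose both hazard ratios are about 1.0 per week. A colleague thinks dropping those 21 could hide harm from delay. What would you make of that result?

Progression to inoperability is one way delay could harm, so the question is how much 21 of 372 patients, about 6%, could shift the estimate. Suppose they die at three times the usual rate and the longer-waiting half waits five extra weeks. If they split 14 to 7 toward longer waits, restoring them raises that half's relative hazard by roughly 7%, or 1.01 per week. Even placing all 21 there gives only about 1.04, and that extreme is unlikely because many probably had occult spread from the outset.

By comparison, roughly 100 deaths per group and a three-week standard deviation in waits would give confidence limits near 0.94 to 1.07 per week. The likely bias sits well within that uncertainty, although the upper limit would mean about 40% greater hazard over five weeks.

The result therefore stands as no detectable association across these waits among patients surviving resection, without proving that delay is harmless. The colleague's mechanism is real but unlikely to conceal a large effect. It can be checked by comparing the 21 patients' waits with the others' and refitting with them and the postoperative deaths restored. The hazard ratios will probably remain near 1.0.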